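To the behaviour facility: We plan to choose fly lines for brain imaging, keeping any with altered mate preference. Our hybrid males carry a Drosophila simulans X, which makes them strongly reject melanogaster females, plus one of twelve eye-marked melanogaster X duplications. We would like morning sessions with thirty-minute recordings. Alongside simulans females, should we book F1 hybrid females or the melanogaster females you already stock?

Thank you for the details. Your choice of lines will rest on whether a very strong response weakens. When a fraction of the underlying activity is enough to give the full outcome, much of it can disappear unnoticed. Yeast geneticists meet this with splicing reporters: a mutant can make much less of a required protein and still grow, because growth takes so little.

For your males, the full outcome is refusal. Melanogaster females probably present several deterrents, so a male who has become tolerant of one may still turn away. You would score his line as unchanged and leave out the very brains you want to image.

Please book the F1 females. They carry the melanogaster pheromone but are courted some of the time, which lets a partial shift show. We will first confirm that hybrids with a whole melanogaster X prefer them to simulans females. We will then divide each line's males equally between those two targets and count those courting for at least three minutes. Select lines that court F1 females more often than simulans females. Make that comparison within each line, since duplication carriers court much less than duplication-free males and could all look altered beside them.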